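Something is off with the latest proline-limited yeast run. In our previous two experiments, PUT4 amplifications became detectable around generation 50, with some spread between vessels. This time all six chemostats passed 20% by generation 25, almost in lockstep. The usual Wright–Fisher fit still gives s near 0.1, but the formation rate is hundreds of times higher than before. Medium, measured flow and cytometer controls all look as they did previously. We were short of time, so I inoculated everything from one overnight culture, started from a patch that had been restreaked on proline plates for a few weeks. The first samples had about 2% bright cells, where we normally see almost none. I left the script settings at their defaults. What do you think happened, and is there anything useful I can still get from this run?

Your inoculum almost certainly already contained PUT4 amplifications. Weeks on proline plates selected for them, and the shared overnight gave every vessel the same head start. The numbers fit well: a subpopulation starting at 2% with s = 0.1 reaches about 20% in 25 generations without any new mutations. If the script defaults to zero initial amplifications, it can only explain that early rise by inflating the formation rate.

Check that default, then refit with the starting frequency as a parameter shared across vessels, with a prior centred on your measured 2%. I'd expect s to stay near 0.1 and the rate to become poorly constrained, with your old value back in the plausible range. For a quick check, plot ln(p/(1 − p)) against generation, where p is the bright fraction. The early points should follow a line with a slope near 0.1 and an intercept near −3.9.

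To confirm it directly, run whatever remains of the patch or overnight alongside the original freezer stock, grown briefly under the same conditions. Sort some bright cells, from an early sample if necessary, and measure PUT4 copy number in the resulting clones, since bulk qPCR won't resolve a 2% subpopulation. If they turn out to be single copy, look at doublets, ploidy or altered reporter expression.

You can still use the run as a competition experiment with six replicate vessels. It gives a good estimate of s and shows how much variation the vessels and measurements contribute. That estimate may describe just one amplification lineage, though, so don't count matching breakpoints across vessels as independent events. Leave the run out of your pooled formation rate, as it offers a loose upper bound at best. Before publishing that pooled rate, refit the earlier runs with an explicit chemostat model. At s near 0.1, Wright–Fisher's simplified growth can inflate the rate severalfold, though that wouldn't explain this jump.

Next time, streak from the freezer onto nonselective medium and start each vessel from its own colony, with overnights in ammonium medium. Check each inoculum on the cytometer before it goes in, and freeze an aliquot.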